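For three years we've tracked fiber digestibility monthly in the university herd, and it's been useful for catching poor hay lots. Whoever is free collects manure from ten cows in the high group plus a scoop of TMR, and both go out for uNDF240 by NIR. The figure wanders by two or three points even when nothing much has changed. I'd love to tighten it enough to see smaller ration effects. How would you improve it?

I'd start with the TMR sample, because that single scoop is probably your largest source of noise. With a diet around 10% uNDF, an error of just half a point in that value moves fiber digestibility by nearly three points. Take ten or more grabs along the bunk immediately after delivery, mix them and reduce by quartering. Do this on three consecutive days, starting a day or two before the manure collection, so the feed represents what the cows were digesting. Ask the lab to dry and grind the whole sample before subsampling.

Next, standardize the manure collection with a one-page protocol and one or two trained people. Take equal amounts from 12 to 15 cows within a fixed range of days in milk, keeping the same cows across any comparison. Fix the time too, because fecal uNDF cycles daily and a changing collection hour could move your figure by a couple of points. On a dry ration fed once each morning, digestibility tends to read low for the first 4 hours after feeding and high around 12. Sample on three days, either at about 8 hours or at both 12 and 24 hours, averaging the pair, and freeze promptly. The pattern may differ in your herd, so check your schedule once against composites taken every 3 hours around the clock from several cows. Note intake and check refusals for sorting, since both can move the result.

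Then consider the assay. NIR is adequate for spotting poor hay, but its uNDF error can be as large as the effects you want to see. For ration comparisons, use wet chemistry for ash-corrected NDF and uNDF240, with all feed and feces run together in duplicate. Include a portion of one large, dried and ground reference sample in every shipment to reveal lab drift.

To find where the money is best spent, collect two fully independent sets for three months and submit blind splits of each. Disagreement between splits points to subsampling or the lab, while extra disagreement between sets points to collection. Keep the old method running during those months to preserve the link with your three years of records.

Halving the wander is a reasonable goal, though some of it is real. For effects of one or two points, use a crossover with individual cow samples and three-week periods, because monthly monitoring can't separate ration from weather and forage changes.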